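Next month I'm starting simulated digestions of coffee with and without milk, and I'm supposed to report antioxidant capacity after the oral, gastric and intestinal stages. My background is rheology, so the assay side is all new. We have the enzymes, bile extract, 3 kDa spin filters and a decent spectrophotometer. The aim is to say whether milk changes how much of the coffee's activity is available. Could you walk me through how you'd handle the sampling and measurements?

I'd use the INFOGEST 2.0 static digestion and measure ABTS activity in the fraction passing your 3 kDa filters. Run coffee with water, coffee with milk, milk with water, and water alone, all with enzymes and bile, because milk peptides and digestion reagents also respond.

- Digest in triplicate at 37 °C, with a separate tube per endpoint. Allow 2 minutes oral at pH 7, 2 hours gastric at pH 3, and 2 hours intestinal at pH 7. Keep undigested samples too.
- Stop pepsin by raising the pH to 7, and chill all samples immediately. Centrifuge cold at about 10,000 g for 10 minutes, then filter promptly through prerinsed units. Assay that day or freeze at −80 °C.
- Prepare 7 mM ABTS with 2.45 mM potassium persulfate overnight in darkness. Dilute in pH 7.4 phosphate buffer to an absorbance of 0.70 at 734 nm.
- Add 50 µL of diluted filtrate to 950 µL reagent and read at exactly six minutes against Trolox, aiming for similar inhibition throughout, near 50%.

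Compare milky coffee minus milk against black coffee minus water. Report Trolox equivalents per mL of original coffee, remembering that each stage doubles the volume. This estimates activity potentially available for absorption.

Pilot it first, checking filter losses with black coffee. If milk's background swamps the difference, use FRAP, which responds much less to peptides.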